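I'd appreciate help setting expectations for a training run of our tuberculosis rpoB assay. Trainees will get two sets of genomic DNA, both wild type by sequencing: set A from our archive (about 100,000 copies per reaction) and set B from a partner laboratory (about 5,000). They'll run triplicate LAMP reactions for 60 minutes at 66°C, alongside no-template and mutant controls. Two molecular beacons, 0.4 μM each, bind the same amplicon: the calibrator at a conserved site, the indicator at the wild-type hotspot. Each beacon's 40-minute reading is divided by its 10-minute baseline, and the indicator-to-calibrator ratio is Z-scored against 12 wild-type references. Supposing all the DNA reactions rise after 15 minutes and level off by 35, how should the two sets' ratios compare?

Beacon genotyping by endpoint ratio was established largely on PCR products from purified DNA. It relies on accessible single-stranded target, on both probes seeing the same amount of product, and on a baseline taken before appreciable amplification. LAMP supplies single-stranded loops, and here both sites lie on the same amplicon. Any fixed difference in their accessibility or binding at 66°C also applies to the wild-type references. Both sets are genomic DNA with the same relevant sequence, so the main difference is the twentyfold gap in input.

That gap could shift the ratio if set A had already begun to fluoresce at 10 minutes, or if set B were still rising at 40, since the two beacons need not respond proportionally partway through amplification. The stated timing excludes both possibilities. The input itself cannot raise the baseline either: 100,000 copies in an assumed 25 μL is roughly 7 fM, against 0.4 μM of each beacon. Twentyfold less template amounts to just over four extra doublings, which should delay the rise by roughly a few minutes.

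Plateau yield might still vary slightly, for example with the partner laboratory's extraction buffer. However, the plateau is set mainly by reagent supply and reaction by-products, and modest changes affect both beacons in the same direction. Changing the genotype call would require a selective loss of indicator signal, and nothing here suggests one.

The two sets should therefore give essentially the same ratio, with both scoring as wild type and Z-scores mostly within about ±2 of the reference mean. Set B should rise somewhat later but reach a similar plateau. The mutant control should show a normal calibrator signal and a clearly reduced ratio, while the no-template control should stay flat and should not be genotyped.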